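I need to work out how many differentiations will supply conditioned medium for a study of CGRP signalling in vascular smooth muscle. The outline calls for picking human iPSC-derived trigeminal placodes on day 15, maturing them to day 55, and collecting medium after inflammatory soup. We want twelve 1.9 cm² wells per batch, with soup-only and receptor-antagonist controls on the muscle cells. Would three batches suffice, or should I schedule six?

Before counting batches, I should ask what each will contain. This outline keeps the future producer cells and throws away everything around them. If the discarded cells help to specify the producers, every batch is altered in the same direction, and replication only makes the wrong answer more precise.

Picked placodes mature into non-peptidergic neurons, probably because they miss an unidentified signal from the flat cells. Six batches would give me CGRP-poor medium six times, and I might decide that nociceptor CGRP does little to smooth muscle.

I'll budget for whole-culture replating, since placodes kept with their flat cells give neurons that release CGRP to soup. On day 15, everything gets dissociated with Accutase and seeded on Matrigel at 200,000 cells/cm². That means 380,000 cells per well, or about 4.6 million per batch. The medium gets 2 µM forskolin, matched in the muscle controls. I'll start three batches, measure their CGRP by ELISA after 24 hours of soup, and let the spread determine whether I need more.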